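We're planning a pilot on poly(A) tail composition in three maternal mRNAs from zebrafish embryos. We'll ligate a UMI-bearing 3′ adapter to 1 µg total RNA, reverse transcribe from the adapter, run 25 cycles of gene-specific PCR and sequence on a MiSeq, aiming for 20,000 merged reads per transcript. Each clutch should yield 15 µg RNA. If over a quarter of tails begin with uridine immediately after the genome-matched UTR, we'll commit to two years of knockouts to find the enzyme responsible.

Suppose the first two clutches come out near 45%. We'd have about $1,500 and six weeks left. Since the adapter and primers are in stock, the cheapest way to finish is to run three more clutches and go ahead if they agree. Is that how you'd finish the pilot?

More clutches would tell you whether 45% is reproducible, but you're already well above your threshold twice. What worries me is anything that would put a T at that position in every library.

Ligase preference could skew the proportions, but it acts mainly at the far end of the tail, so it hardly explains a U at the start of a long one. PCR jackpots should disappear on collapsing UMIs, and sequencing quality mostly deteriorates within and after the poly(A) run. The adapter also contributes sequence, so on a tailless molecule its first base or UMI could pass for a tail. Correct trimming and requiring downstream As dispose of that.

The copying enzymes are harder to dismiss. Reverse transcriptase and polymerase can both slip at homopolymers, and if a UTR ends in Us next to the A run, an extra T would land exactly where you score it. UMI consensus removes many PCR errors, but a reverse transcription error is inherited by the whole family. I can't say that would reach 45%, but it needn't explain everything to carry you over 25%.

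Then there's the reference genome, which also decides where the tail begins. Zebrafish are highly polymorphic, and an encoded U missing from the reference near the cleavage site would end the match and be called an addition. That would be unlikely at all three genes, but one could dominate a pooled figure, and related mothers could reproduce it.

So I'm fairly confident more clutches are the wrong purchase, even though the signal may be real. I'd buy chemically synthesized RNAs carrying each primer site and UTR end followed by pure A, with an identifying tag, and take them through the whole protocol in your leftover RNA. Alongside, I'd Sanger sequence those regions from the mothers. Start the knockouts only if the U is unencoded and still exceeds a quarter after allowing for the synthetic controls' false rate.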